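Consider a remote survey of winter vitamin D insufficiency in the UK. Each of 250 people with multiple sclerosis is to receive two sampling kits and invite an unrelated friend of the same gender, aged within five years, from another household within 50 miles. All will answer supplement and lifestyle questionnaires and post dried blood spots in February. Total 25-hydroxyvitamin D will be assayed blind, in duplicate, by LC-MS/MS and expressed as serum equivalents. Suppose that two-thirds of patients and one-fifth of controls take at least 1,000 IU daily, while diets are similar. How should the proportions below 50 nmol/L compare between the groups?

The patients recruit their own controls, which could produce groups differing in age or sex if the choice were unrestricted. Here, though, each friend must be of the same gender and within five years of age, both easy rules to follow. A few departures would matter little, because modest age gaps and sex typically shift 25-hydroxyvitamin D by only a few nmol/L. Taking 1,000 IU daily raises it by roughly 15–25 nmol/L, and larger doses raise it further.

February sunlight in the UK produces almost no vitamin D in either group, and diets are similar, so supplements should dominate the comparison. As a rough illustration, suppose that 15% of those taking at least 1,000 IU fall below 50 nmol/L, against 60% of everyone else. The proportion among patients would be (2/3 × 15%) + (1/3 × 60%), or 30%. Among controls it would be (1/5 × 15%) + (4/5 × 60%), or 51%.

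Insufficiency should therefore be clearly less common among the patients, by a margin readily detectable with 250 pairs.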